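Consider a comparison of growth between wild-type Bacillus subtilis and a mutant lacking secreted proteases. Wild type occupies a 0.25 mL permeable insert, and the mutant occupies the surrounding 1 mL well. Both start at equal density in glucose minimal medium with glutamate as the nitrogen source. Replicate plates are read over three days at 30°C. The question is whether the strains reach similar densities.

Before comparing strains that share liquid, ask whether either needs a secreted enzyme to obtain an essential nutrient. When Bacillus must digest protein, non-producers drain the products, and a population that is four-fifths non-producers may fail to grow on either side of a membrane. At equal densities, the choice of compartment can then decide the outcome. Findings elsewhere are mixed, with some mixtures matching or surpassing pure producers, so enzyme-dependent cultures need checking across ratios and substrate levels, each to its plateau.

Here the nitrogen comes from glutamate, which both strains take up directly. Although the mutant makes up 1 / 1.25 = 0.8 of the inoculum, its food supply does not depend on its neighbour's protease. The ordinary comparison is appropriate.

Subtract the medium blank, correct for any dilution or path-length difference, and plot density against time. Confirm that the curves have flattened, then report the difference in final density with its uncertainty across biological replicates. Expect both strains to grow, with little or no advantage to the mutant, because protease production costs little in this medium.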